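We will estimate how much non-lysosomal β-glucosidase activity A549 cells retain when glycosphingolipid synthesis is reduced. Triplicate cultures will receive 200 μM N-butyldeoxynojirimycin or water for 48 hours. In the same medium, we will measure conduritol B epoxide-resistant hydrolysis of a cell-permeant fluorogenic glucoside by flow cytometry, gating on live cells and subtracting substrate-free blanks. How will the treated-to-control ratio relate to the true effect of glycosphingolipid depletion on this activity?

I start with which enzyme makes the signal. Conduritol B epoxide inactivates lysosomal GBA1, so the resistant activity is mainly the non-lysosomal glucosylceramidase GBA2. N-butyldeoxynojirimycin is meant to inhibit glucosylceramide synthase, but it is a glucose mimic, and I have to consider whether it also reaches the enzyme being measured.

It does, and it inhibits GBA2 much more potently than the synthase. Roughly, GBA2 is blocked at nanomolar to submicromolar concentrations, whereas the synthase needs tens of micromolar. At 200 μM, the drug is hundreds of times or more above what is needed. Because the assay runs in the same medium, it remains present throughout. Live gating and substrate-free blanks cannot correct for that.

I therefore expect the treated-to-control ratio to fall close to the assay floor, with any remainder largely reflecting other hydrolysis or incompletely inhibited GBA1. It will greatly understate the activity retained after glycosphingolipid depletion, and would look much the same if depletion had no effect. Adding the drug to control cells just before the assay should reproduce the loss before lipids have changed. For the real estimate, I would knock down UGCG or use eliglustat at a dose checked to spare GBA2, and confirm the lipid depletion.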